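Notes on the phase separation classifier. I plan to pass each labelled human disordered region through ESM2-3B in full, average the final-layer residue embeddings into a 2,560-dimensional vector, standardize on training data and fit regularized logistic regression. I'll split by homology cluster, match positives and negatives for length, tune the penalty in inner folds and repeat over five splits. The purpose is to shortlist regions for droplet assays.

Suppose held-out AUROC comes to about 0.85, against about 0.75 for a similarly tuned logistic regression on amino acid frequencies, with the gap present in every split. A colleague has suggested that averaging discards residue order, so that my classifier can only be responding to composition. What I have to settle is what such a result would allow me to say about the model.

The objection depends on what is being averaged. If each amino acid had one fixed vector, the mean would be a linear function of the frequencies, and my colleague would be right. Final-layer ESM2 vectors, however, are computed through attention with positional information, so each depends on the surrounding sequence. An arginine in an RGG repeat gets a different vector from one in a basic patch. Order has already shaped the vectors before I pool them, and two regions of identical composition will generally have different means. Pooling may dilute a short motif, but it does not reduce the representation to composition.

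The comparison is also fair. Both models are tuned alike, homologues stay on one side of the split, and length is matched. If the embeddings merely re-expressed the frequencies linearly, I would expect similar scores, and a gap of about 0.10 recurring in every split would be hard to explain. The gain could come from patterning, motifs or nonlinear effects of composition. Attributing it specifically to order would take a comparison with shuffled sequences, but shortlisting does not depend on that attribution.

I could therefore say that the model ranks a positive region above a negative one about 85% of the time in held-out homology clusters, and that it captures predictive information which a linear composition model misses. I would keep mean pooling and use this classifier to choose regions for droplet assays.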